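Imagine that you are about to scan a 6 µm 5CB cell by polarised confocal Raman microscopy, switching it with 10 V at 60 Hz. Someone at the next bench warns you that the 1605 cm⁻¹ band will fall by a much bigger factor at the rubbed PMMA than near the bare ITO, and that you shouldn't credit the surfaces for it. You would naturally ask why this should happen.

Your neighbour is right, and the answer has two levels. The firm part is that the difference is mostly optical. Switching changes how much light you collect. Even a polarisation-insensitive marker fixed in the PMMA gets dimmer, and molecular turning cannot account for that marker's own response.

Why does collection change? Probably the changing refractive index displaces or distorts the focal volume, but that hasn't been proved, and reduced transmission could play a part.

Fortunately, you can correct the data without settling this. The 625 cm⁻¹ band of 5CB comes from the same focus and stays level as you rotate the polarisation in the cell plane. Divide the 1605 cm⁻¹ intensity by it in every spectrum, and then divide the field-off result by the field-on result. Most of the difference between depths goes away. Bear in mind that any response of the reference to tilt would bias this number.

So compare those corrected ratios at resolved depths, and speak of different reorientation only when what remains is bigger than your noise.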